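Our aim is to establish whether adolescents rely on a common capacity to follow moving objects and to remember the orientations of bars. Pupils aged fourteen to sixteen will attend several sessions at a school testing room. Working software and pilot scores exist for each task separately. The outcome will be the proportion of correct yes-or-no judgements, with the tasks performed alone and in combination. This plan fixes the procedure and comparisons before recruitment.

The analysis depends chiefly on equal timing. We will not place tracking within the orientation retention period, since pupils might favour tracking and shift the whole loss onto memory, even with calibrated tasks and no earlier response.

Bars and target rings will appear together for about 1.2 seconds. Neutral placeholders will replace the bars during motion. The probed dot and test bars will then appear simultaneously, and only afterwards will one randomly drawn question be revealed. Single-task blocks will look identical.

Each pupil will be calibrated to 70% correct and will supply roughly 250 responses per task and load. Individual logistic regressions will include task, load and their interaction. We define cost as ln[p/(1−p)] alone minus the same quantity in combination, so a fall from 75% to 62% is about 0.6.

We will inspect baselines for ceiling effects and compare individual directions with the group's. A one-sided cost will prompt checks of timing and priority. Two-sided costs may reflect encoding as well as storage. Because support for this design comes from small samples, we will pilot it in this age group.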